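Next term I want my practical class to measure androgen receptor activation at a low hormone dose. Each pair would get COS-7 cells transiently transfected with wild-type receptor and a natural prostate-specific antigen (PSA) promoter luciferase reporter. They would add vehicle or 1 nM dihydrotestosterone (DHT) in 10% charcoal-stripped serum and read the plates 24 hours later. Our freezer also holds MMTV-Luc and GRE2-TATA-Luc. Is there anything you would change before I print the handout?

Plan on giving them GRE2-TATA-Luc, whose promoter contains two hormone response elements. In COS-7 cells handled as you describe, it rises roughly 25-fold at 1 nM DHT. The PSA reporter stays near baseline at that dose, however tightly DHT binds, though it is strong at 10 nM. MMTV-Luc has high background in these cells and responds weakly even at 10 nM.

Experience with these reporters differs between labs, so hold a rehearsal using the class reagents. Transfect PSA and GRE2-TATA-Luc into separate wells, and give triplicates vehicle or 0.1, 1 or 10 nM DHT for 24 hours. Divide each signal by the matching vehicle mean, and look for high vehicle readings that could mask induction.

If nothing responds, check transfection and receptor expression. If both respond only at the top dose, check the DHT stock before trying extra hormone additions or less serum. If PSA performs well at 1 nM, your handout can stand. If only GRE2-TATA-Luc does, write that plasmid into the handout and print it.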